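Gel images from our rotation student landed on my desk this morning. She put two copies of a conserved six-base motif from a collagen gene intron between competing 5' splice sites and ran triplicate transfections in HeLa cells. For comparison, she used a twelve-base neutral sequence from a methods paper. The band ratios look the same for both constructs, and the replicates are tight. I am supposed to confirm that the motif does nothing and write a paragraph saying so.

Equal ratios could also mean that both inserts are active. The comparison sequence may have earned its label just by lacking exonic enhancers and silencers, and twelve bases leave ample room for an intronic element. If it suppresses the intron-proximal site, her motif may be doing likewise. Further replicates would never separate these explanations. Today I can only write, "The motif was indistinguishable from this insert, and its activity is unresolved."

To settle it, I need about seven unrelated twelve-base controls. I'll search those and the original, including cloning junctions, for exonic motifs and every variant of the conserved intronic ones. All get transfected in triplicate with her construct, since searches overlook some active sequences.

After calculating distal / (distal + proximal), I'll reclassify and report any control whose motif match agrees with its shift, leaving unexplained outliers visible. Her motif then faces a t test against the remaining controls' mean at p below 0.01, followed by one against the most suppressive of them. I'll show their spread too. Whatever happens, the answer applies only to this reporter.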